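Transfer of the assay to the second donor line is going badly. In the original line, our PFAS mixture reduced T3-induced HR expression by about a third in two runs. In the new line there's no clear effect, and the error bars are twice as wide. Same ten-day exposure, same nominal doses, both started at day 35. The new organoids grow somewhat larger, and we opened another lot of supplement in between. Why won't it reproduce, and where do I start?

Start with the supplement lot, since it changed along with the line and is easiest to test. With doubled error bars, though, you may just be missing the same effect, so check whether the new confidence interval includes a one-third reduction.

- The supplement could have changed the free doses. PFAS bind strongly to albumin, and lots can differ in binding and hormone content. Reserve one lot, ideally T3-free, and add your own T3.
- Larger organoids tend to have less even exposure and more hypoxic cores, which dilutes effects and adds scatter. Seed fewer cells and select diameters within about 15% of the original line's.
- The new line may differ in maturity or T3 sensitivity at day 35. Compare HR induction over vehicle and progenitor and neuronal markers in your existing cDNA, then adjust the starting day or T3 dose.

Run both lines in both lots with vehicle, T3 and T3 plus PFAS, using size-matched organoids, one PFAS stock and an antagonist control such as NH-3. If the old lot is gone, the original line in the new lot is the key test. Twice the standard deviation needs about four times the replicates, so pool three or four organoids per sample.

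If only the new line stays unaffected across three differentiations with working controls, report a line difference and add a third donor.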